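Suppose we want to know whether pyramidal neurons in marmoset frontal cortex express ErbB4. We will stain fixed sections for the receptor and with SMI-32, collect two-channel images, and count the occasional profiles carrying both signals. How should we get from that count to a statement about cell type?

The count sums receptor-positive pyramidal cells and any other receptor-positive cells that SMI-32 labels. When the sum is small, the second term could supply all of it. In rhesus areas 46 and 24, SMI-32 labels dendrites of some large multipolar ErbB4 cells, probably interneurons, though possibly atypical or obliquely cut excitatory neurons. Marmosets need checking for the same overlap.

Separating the terms takes further information. Trace candidates confocally, seeking a pyramidal soma and dominant apical dendrite, and stain neighboring sections for ErbB4 with neurogranin, an independent principal-cell marker. Report pyramidal expression only if both support it.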